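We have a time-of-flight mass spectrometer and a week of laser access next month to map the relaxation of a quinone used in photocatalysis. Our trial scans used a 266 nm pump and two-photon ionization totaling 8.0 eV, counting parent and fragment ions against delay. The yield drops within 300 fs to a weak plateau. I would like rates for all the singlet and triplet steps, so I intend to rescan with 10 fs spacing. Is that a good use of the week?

Do a calculation before committing to those scans. Counting ions requires ionization just as counting electrons does, and your drop could mark entry into a long-lived state that barely ionizes. Closer spacing would never reveal its lifetime.

The probe mostly ejects the excited electron, leaving the original vacancy behind. The deeper that vacancy, the higher the cation state you must reach. List the leading configuration of every singlet and, independently, every triplet, and pair each with the cation having the same vacancy. Triplets without a low singlet of the same configuration deserve most attention. At each excited state's geometry, evaluate 8.0 eV − [E(paired cation) − E(excited state)]. Anything near or below zero is a possible blind spot.

If you find one, seek an extreme-ultraviolet source, ideally with electron detection covering high binding energies. Before your week starts, also run broadband transient absorption in cyclohexane with the 266 nm pump, sampling the first tens of picoseconds well. One band falling as another grows suggests an intermediate that accumulates. Test for vibrational cooling with another solvent, and confirm any rate in the gas phase, since solvents can change it considerably.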